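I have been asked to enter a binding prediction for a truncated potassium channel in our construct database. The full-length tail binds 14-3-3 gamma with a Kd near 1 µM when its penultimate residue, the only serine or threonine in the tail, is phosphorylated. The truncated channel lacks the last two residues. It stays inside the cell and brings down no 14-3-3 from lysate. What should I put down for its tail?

A hasty prediction of modestly weakened binding would credit this tail with a phosphate it cannot carry. Cell assays mislead when only the residue after the phosphoserine is deleted. Phosphorylation then suffers, although the phosphopeptide may still outbind a functional native relative. For that mutant I would multiply the parent's Kd by roughly 3 to 25 and measure phosphorylation separately. But removing two residues takes away the serine itself, so there is no poorly phosphorylated site concealing good affinity. I will accept the pull-down and enter that no appreciable binding is expected.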